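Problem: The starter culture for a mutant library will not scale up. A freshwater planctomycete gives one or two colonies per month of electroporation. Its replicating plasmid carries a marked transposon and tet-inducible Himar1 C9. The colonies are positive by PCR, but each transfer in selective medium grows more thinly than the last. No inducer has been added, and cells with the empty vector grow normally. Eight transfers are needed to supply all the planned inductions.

Suspect transposition before induction. Promoters leak, and C9 (Q131R plus E137K) is active enough that a little enzyme may destroy donor plasmids or disrupt essential genes. Losing a fraction p of cells per generation leaves a relative yield of (1 − p)^g after g generations. Fresh transformants with the same construct would face the same compounding loss.

1. Rebuild with Himar1 E137K, restoring glutamine at position 131. In E. coli it has roughly 20 times wild-type activity, against 50 for C9. You can make up that difference by inducing more cells, provided the strain survives.

2. Put a theophylline riboswitch after the tet promoter to restrict translation too. Favour low background over strong induction.

3. Carry the new strain through all eight transfers under selection, without inducer, beside the empty vector. If it declines while transposon-only and transposase-only controls thrive, reduce translation further or use the weaker Q131R-only or wild-type enzyme.

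4. Test each inducer alone, both together and neither. The riboswitch may simply dampen translation without responding to theophylline.

5. Expand, induce and sequence, keeping an uninduced sample for comparison. Count unique transposon-chromosome junctions, since retained plasmid can supply most reads. If one insertion keeps recurring, compare independent transformants to distinguish a hotspot from an earlier clone.

6. Pool independent inductions until the site count levels off at adequate sequencing depth.

E137K under dual control survives passage and produces insertions in Chlamydia, but step 3 must establish its stability in your host. Premature transposition is an inferred explanation for C9 failure. In hosts that need only brief expansion on a temperature-sensitive plasmid, C9 remains the first enzyme to try.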